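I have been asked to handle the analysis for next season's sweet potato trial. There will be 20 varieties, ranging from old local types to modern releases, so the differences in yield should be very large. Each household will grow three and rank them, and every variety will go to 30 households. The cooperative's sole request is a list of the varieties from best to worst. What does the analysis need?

Very large differences in ranked data make me stop for a moment. When the genetic SD reaches about double the residual SD and replication is limited, estimating means from ranks and then weighting them by precision tends to give too small a genetic SD. That would matter if someone wanted a variance component or a forecast of gain.

But the cooperative wants only the order, and I will not be estimating the spread at all. Wide differences actually improve the order, because plot noise is less able to put a poor variety ahead of a good one. I have no reason to ask for extra households or weighed harvests.

I will check that the sets of three connect all 20 varieties, enter each household's ranking, fit a ranking model and sort the variety estimates. Plackett-Luce and Thurstonian models give similar orders, so convenience can decide between them. I already have Plackett-Luce set up, so I will use that and send the cooperative the sorted list.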